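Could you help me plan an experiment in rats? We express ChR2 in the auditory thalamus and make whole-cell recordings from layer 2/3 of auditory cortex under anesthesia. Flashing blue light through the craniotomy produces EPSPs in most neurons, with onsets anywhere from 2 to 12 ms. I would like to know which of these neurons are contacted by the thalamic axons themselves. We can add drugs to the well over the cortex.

Most people would first try the slice combination of micromolar tetrodotoxin (TTX) and 4-aminopyridine (4-AP). On an intact brain, that dose may leave deep neurons spiking, and the convulsant 4-AP is normally unnecessary. Strongly illuminated terminals keep releasing transmitter in TTX alone, while relayed responses disappear.

Record baseline EPSPs using 2 ms pulses at about 20 mW in a spot about 400 µm wide. Put 1 mM TTX alone in the well, wait until injected current no longer evokes spikes, and repeat the flashes. A surviving EPSP marks a connected cell. In a few cells, confirm that topical 20 mM NBQX and 30 mM AP5 abolish it, and check sections for ChR2-expressing cortical cell bodies.

After roughly 15 cells, choose the pre-drug latency that best separates surviving from lost responses, probably near 5 ms. If the groups separate well, classify later cells by latency under identical light.

Support for this comes from mouse motor cortex, so verify it on a known direct connection in your rats. If that fails, examine illumination and expression before considering 4-AP.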